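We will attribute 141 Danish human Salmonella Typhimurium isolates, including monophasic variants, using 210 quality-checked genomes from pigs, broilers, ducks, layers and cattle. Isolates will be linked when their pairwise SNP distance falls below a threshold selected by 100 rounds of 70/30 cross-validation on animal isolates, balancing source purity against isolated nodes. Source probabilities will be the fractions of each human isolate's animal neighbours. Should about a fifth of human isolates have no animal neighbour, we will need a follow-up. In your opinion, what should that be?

Neighbour-based attribution relies on lineages being associated with hosts, and on the reference collection containing the lineages that infect people. Typhimurium is clonal enough for SNP distances to track ancestry well, and has useful host structure. Coverage is less secure: 210 genomes from five animal sources may miss rare farm lineages, imported food, travel, pets and wildlife. That could easily account for about 28 unlinked isolates.

The threshold is also learned from animal pairs, which may include close relatives from one herd, so it could be tight for human cases. This matters if many unlinked isolates lie just beyond the cutoff, which your existing distance matrix will show.

Switching to core-genome or whole-genome alleles is unlikely to help much. In such a clonal organism, allele and SNP distances rank relatives similarly. With the threshold retuned, I would expect a few borderline links to change, far short of rescuing a fifth of cases or reordering the main sources.

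I would report these isolates as unattributed and make the follow-up a search for unsampled sources. First, check each one's nearest-animal distance to separate near misses from distant lineages, and see whether they cluster together, since one outbreak could explain several. Then obtain travel and exposure histories and compare the genomes with imported-food, additional Danish animal and international isolates, for example through EnteroBase. Add the relevant sources, retune the threshold and rerun the attribution, without loosening the cutoff merely to force assignments.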